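In cosolvent molecular dynamics for mapping or opening protein pockets, a net charge does not guarantee that an aromatic probe disperses. Protonated isoindoline fails to mix evenly at about 1 M and 300 K, with GAFF2, AM1-BCC charges and TIP3P water, when it starts as a layer around the protein. If you trust like charges to keep probes apart, you may analyse an uneven mixture as though it had the nominal concentration throughout.

The cause is probably π-stacking between the rings, which outweighs their charge repulsion. Alternatively, the concentrated starting layer may simply disperse slowly, held together by less specific contacts. These call for different remedies, so check before changing the force field.

1. Simulate the unmodified probe with its counterions for about 20 ns in a small protein-free water box, randomly dispersed at the working concentration.
2. Examine ring-centre radial distribution functions, cluster sizes and angles between rings. Persistent clusters of parallel rings support stacking, while disordered clusters suggest other association. If the probe stays mixed, the starting layer or protein surface may explain any earlier unevenness, though a small, short run can miss clustering. In that case, try a dispersed start with the protein.
3. If clusters of either kind persist, the first thing to try is a repulsive Lennard-Jones dummy atom at the aromatic ring centre, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber parameter files take Rmin/2, which is 6 Å. As a precaution, leave the dummy uncharged and zero its interactions with other atom types, so that it acts only between probes.
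4. Repeat the run with only the dummy added. Isoindoline carrying a ring-centre dummy with this Rmin and ε distributes evenly. The dummy is the likely reason, and your matched runs will settle whether it works for your probe. Confirm mixing again with the protein present.

Don't assume that the problem or the dummy parameters carry over to other charged aromatics, force fields or concentrations, or that real solutions behave this way. Isoindoline with the dummy still opens aromatic cages in Tudor domains, but check your own pocket, since repulsion between probes could stop several from sharing a site.

Unmodified probes remain the right choice when they already mix evenly, whether or not they are charged or aromatic. Several probes gathering in a pocket is not in itself a mixing failure, and a single copy of a ligand needs no correction.

Decide from the distribution in bulk water after equilibration, whatever the probe's charge. If it is even, leave the probe alone. If clusters persist from a dispersed start, try the dummy and check again.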